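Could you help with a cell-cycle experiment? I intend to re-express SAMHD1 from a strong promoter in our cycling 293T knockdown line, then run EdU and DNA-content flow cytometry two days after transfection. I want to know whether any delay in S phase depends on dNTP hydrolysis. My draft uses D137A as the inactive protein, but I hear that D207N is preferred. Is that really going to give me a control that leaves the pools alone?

Yes. D207N disables the catalytic site, and it does not lower dNTPs when overexpressed in cycling 293T cells after SAMHD1 knockdown. D137A does lower them in that setting, though less than wild type, even though the isolated protein is reported to assemble and hydrolyze poorly. With your draft, a delay shared by D137A and wild type would look unrelated to dNTPs when depletion might be driving both. Not all groups see the same thing with D137A, so test it alongside the others.

First, set up four transfections: vector, wild type, D207N and D137A. Repeat the set on three separate occasions.

Second, split each transfection into sister wells. At 48 hours, pulse one with EdU for cytometry. Harvest the other for both dATP measurement and a SAMHD1 immunoblot.

Third, look at dATP before opening the flow files. Proceed only when wild type has brought it down and D207N is at the vector value.

Fourth, place D137A. Reduced dATP makes it a depleting variant in your analysis. Vector-like dATP, with about as much protein as wild type, means you can set aside partial depletion for your line.

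Fifth, score the G1, S and G2/M fractions and EdU intensity for each construct. A delay seen with wild type and lost with equally expressed D207N supports a need for hydrolase activity. A delay that persists with D207N points to an effect that does not require depletion.

These profiles will not settle why D137A reduces pools. Leftover enzyme activity and an indirect effect on cycling or nucleotide synthesis are both possible, and neither has been demonstrated. Your choice of control holds under either explanation, so rewrite the draft with D207N as the inactive protein.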